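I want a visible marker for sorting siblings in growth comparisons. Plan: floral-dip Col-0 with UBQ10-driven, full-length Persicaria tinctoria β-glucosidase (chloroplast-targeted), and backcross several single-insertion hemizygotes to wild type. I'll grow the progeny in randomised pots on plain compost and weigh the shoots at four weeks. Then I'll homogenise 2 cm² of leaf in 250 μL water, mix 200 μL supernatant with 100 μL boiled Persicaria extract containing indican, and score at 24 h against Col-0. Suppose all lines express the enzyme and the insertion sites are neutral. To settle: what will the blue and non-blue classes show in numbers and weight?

Expect about half blue and half non-blue in each line, with essentially equal mean shoot weights.

A single hemizygous insertion crossed to wild type segregates 1:1. Carriers will hydrolyse the added indican and form indigo, while non-carriers should resemble Col-0. Boiling inactivates the Persicaria extract's own enzyme.

Could constant β-glucosidase expression in chloroplasts affect growth? That would take a heavy protein burden or substantial cleavage of an important native glucoside. UBQ10-driven expression is a small cost, Arabidopsis has no indican store, and most of its glucosides sit in vacuoles, away from the enzyme. Neither route is likely to shift four-week weight, so the marker should suit these sibling comparisons.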